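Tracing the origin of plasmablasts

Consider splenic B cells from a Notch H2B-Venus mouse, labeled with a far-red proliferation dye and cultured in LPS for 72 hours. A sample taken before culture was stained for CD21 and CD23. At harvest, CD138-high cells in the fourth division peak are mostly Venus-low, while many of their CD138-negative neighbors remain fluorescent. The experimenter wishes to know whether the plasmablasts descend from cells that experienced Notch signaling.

The two populations share a division peak, so unequal dilution cannot explain their difference. It does not follow that the plasmablasts had unsignaled ancestors. Reporter-low cells become more common as differentiation advances, possibly through extra protein loss. Moreover, roughly half of Notch-dependent marginal zone cells are already dim, with high Hes1 and more Irf4 and Blimp1, suggesting readiness to differentiate.

Return first to the preculture sample and gate CD21-high, CD23-low cells. Divide their Venus histogram at its valley, reporting the dim percentage and the bright median. Next, quantify the Venus-low fraction across CD138 bins in each harvest peak.

Ancestry requires separate cultures of sorted bright and dim founders from each subset. Assay Hes1 or Dtx1 in each, remembering that neither responds exclusively to Notch. Dilution predicts a background-subtracted signal of F0/2^n after n divisions from starting value F0. In generations predicted to exceed background, a deficit suggests additional loss and a surplus suggests synthesis.

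These expectations rest on correlations in one reporter line, so their size must be measured locally.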